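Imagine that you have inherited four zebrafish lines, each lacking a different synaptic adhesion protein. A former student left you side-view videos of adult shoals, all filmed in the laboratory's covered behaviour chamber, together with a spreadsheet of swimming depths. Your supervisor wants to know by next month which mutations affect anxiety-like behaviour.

Those depths arise from a genotype responding to its surroundings. A chamber can abolish severe bottom-dwelling in one mutant and bring out surface-dwelling in another, while wild types hardly change and give you no warning. So film every line both enclosed and uncovered in mid-room, using fresh shoals, the same tank and the same water depth. Score top, middle and bottom occupancy per shoal, then compare the mutant-minus-wild-type difference between settings. We don't know how common masking is, and this comparison is how you check your own lines.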